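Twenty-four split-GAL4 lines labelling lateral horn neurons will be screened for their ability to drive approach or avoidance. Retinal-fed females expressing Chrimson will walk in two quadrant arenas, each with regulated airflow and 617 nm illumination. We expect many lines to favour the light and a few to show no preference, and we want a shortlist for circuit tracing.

A quick test against zero could shortlist neutral neurons as attractive and discard aversive ones as inactive. Under these conditions, empty split-GAL4 controls carrying Chrimson are reproducibly attracted to the light, strongly enough that most lines below them show only weaker attraction. Empty conventional GAL4 controls lack this attraction and would mislead us in the same way as zero.

1. We will cross empty split-GAL4 and every line to the same Chrimson stock. The control will be interleaved with the lines in both arenas, and all comparisons will be made within an arena.
2. Each group will contain 20 females aged 3–7 days. Rearing, retinal feeding and illumination will be matched.
3. Trials will comprise four 30-second stages: acclimation, two opposite quadrants lit, rest, and the other two lit. This removes positional bias but leaves light attraction intact.
4. Each group will contribute one PI = (number in light − number in dark) / total, averaged over the final five seconds of both lit stages.
5. The primary outcome will be ΔPI = mean line PI − mean control PI. Its standard error will be √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation and number of groups. Tests will receive a Holm correction.
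6. Hits will be retested with other drivers for the same cell type, and their brains and nerve cords examined for off-target expression. Where available, an arena with less baseline attraction will help distinguish aversion from weakened attraction.
7. Before any claim of approach or avoidance, hits and controls will be run with and without retinal. The cause of the control's attraction is unknown, and a low-scoring line could simply lack it. An undiminished gap without retinal will suggest a stock difference and send us to another driver first.

The tracing shortlist will rest on confirmed differences from empty split-GAL4, with lines near zero eligible as avoidance candidates.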